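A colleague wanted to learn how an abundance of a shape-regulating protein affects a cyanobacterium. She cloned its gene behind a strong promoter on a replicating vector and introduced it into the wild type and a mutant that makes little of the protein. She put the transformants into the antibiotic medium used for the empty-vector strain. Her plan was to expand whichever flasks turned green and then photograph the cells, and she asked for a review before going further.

Green flasks arise when cells survive both the antibiotic and the protein they are making, at least for a while. Stronger selection probably favors extra plasmid copies, which can push a shape regulator to lethal levels. The empty vector carries no such cost, so its dose may be about ten times too high. Even a fivefold cut can lose every culture.

I would revise the plan as follows.

1. Call the empty-vector dose C and start liquid cultures near C/15, with a backup somewhat lower. For a usual dose of 50 µg/ml, this means low single digits. Add low-dose plates to any new transformation as a precaution, although suitable plate doses are not established.
2. Test C, C/2, C/4, C/8, C/16 and C/32 separately in each host. The mutant may tolerate more because it starts with less protein.
3. Grow plasmid-free cells at all those doses to see which ones still select.
4. Take every culture through several subcultures. At each transfer, spin down a sample and look for blue or pink supernatant, which signals phycobiliproteins escaping from lysed cells. Do not shorten this step, since initial growth can overstate the sustainable dose roughly fourfold.
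5. Choose a dose at which the strain repeatedly regrows, stays intact and keeps its plasmid. If plasmid-free cells survive it too, work with early passages and verify the plasmid frequently. Raising the dose into the lytic range would only lose the strain.
6. Grow the empty-vector control at the chosen dose, and confirm overexpression against it by immunoblot before photographing anything. Detecting the plasmid does not prove that protein levels are raised.

These proportions rest mainly on one protein in one species, and the copy-number explanation is untested, so her own series should decide. A harmless protein may need no reduction, and the reasoning does not cover fully segregated chromosomal insertions.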